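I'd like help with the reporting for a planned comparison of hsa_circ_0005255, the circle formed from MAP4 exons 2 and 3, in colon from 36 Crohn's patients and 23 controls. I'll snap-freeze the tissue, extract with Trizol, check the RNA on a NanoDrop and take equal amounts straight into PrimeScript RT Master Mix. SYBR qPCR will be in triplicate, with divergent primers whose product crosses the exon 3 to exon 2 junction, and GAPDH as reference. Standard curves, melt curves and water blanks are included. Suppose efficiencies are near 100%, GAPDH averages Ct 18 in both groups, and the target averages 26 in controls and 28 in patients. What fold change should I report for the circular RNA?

Report a fold change of 0.25, meaning that the circular RNA is about fourfold lower, or reduced by 75%, in Crohn's tissue relative to controls.

The ΔCt is 26 − 18 = 8 in controls and 28 − 18 = 10 in patients. That gives a ΔΔCt of 2, and with efficiencies near 100%, the ratio is 2^−2 = 0.25.

Without RNase R treatment, linear MAP4 RNA remains in the samples, but it should not contribute meaningfully. Your primers point away from each other on the normal transcript, and the exon 3 to exon 2 junction is created by back-splicing. Untreated RNA also preserves the GAPDH message you need for normalisation. The master mix includes random hexamers, so the circle is reverse transcribed despite lacking a poly(A) tail.

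Average the triplicates for each person, compare the 36 patient and 23 control ΔCt values, and convert the confidence interval for their difference to the fold scale. Present that interval alongside the 0.25, ideally with a plot of individual values.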